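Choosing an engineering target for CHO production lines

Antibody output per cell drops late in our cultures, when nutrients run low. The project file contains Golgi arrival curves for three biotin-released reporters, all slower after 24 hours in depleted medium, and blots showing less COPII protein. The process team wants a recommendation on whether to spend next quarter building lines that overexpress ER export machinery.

1. Hold the recommendation until general slowing is established. The three reporters share biotin uptake and unhooking, so slower release could send us after the wrong target. COPII can also fall while transport recovers.
2. Compare fresh medium with 2 and 24 hours of depletion in every assay, because a passing slowdown would poorly explain a lasting loss of output.
3. Change the trigger. Release a fluorescent cargo from mutant FKBP aggregates with 50 µM synthetic FKBP ligand, delivered in the culture's own medium to prevent refeeding. Fit normalized Golgi accumulation to 1 − exp(−kt) for both release systems.
4. Remove the trigger. SNAP-tag native ERGIC-53, image every few seconds, and measure the initial brightening of new peripheral puncta. This export proxy cannot be delayed by unhooking.
5. Calculate depleted-to-fresh ratios and confidence intervals per assay, since pooling hides disagreement.
6. Recommend an engineering pilot if all three remain slow at 24 hours. If only the biotin reporters do, a general export defect is unsupported, so examine the antibody's own synthesis, folding and transport before committing the quarter.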